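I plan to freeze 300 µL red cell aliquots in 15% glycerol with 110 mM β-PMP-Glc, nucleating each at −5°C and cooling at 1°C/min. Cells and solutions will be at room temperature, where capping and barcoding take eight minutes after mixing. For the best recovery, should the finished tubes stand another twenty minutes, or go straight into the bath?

Best answer: Erratic supercooling is the usual concern with small tubes, but you nucleate every one.

More interesting is the idea of cooling with no designated incubation. A protectant whose action depends on prior contact with cells can turn harmful without it. With this inhibitor, skipped or ice-cold incubation puts integrity 10–20 points under glycerol alone, and nobody has established why.

Count from mixing, though. Capping and barcoding already supply eight minutes at room temperature, inside the 5–10 minute window in which 110 mM helps. Another twenty would bring you close to half an hour, by which time the benefit has declined. Put the tubes straight into the bath.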